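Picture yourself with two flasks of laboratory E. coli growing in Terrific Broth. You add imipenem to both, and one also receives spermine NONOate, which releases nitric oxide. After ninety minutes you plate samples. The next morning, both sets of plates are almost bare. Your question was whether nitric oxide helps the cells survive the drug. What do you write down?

Only that it failed in that broth. Killing appears to depend on proton motive force, and well-fed cells seem able to maintain it while NO blocks their oxidases. In minimal glucose medium, an identical dose may save most of them. So grow and treat cells in both media, keeping your doses fixed. Add a sublethal uncoupler, say 50 µM CCCP, as a separate control to prove you can see protection. Then measure membrane potential with DiSC3(5), where brighter means more depolarized. Ask whether the medium with the bigger shift also leaves more survivors.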